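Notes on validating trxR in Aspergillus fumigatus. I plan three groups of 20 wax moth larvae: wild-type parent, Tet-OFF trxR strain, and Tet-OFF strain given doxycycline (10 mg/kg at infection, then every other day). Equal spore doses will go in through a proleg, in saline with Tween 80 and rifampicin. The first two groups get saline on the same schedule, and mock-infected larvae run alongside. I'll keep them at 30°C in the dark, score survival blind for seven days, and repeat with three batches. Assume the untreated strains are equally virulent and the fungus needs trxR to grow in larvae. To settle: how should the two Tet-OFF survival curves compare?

The two Tet-OFF groups share a strain, spore dose and injection schedule, so any difference comes from doxycycline. In this system the drug prevents the transactivator from binding its promoter, lowering trxR expression and, on the stated assumption, restricting fungal growth.

Doxycycline could also alter survival directly, and no group tests that. To mimic or mask repression, however, it would have to substantially rescue or kill infected larvae. A dose of 10 mg/kg gives roughly 10 µg/mL if evenly distributed, which should be well tolerated and has little activity against A. fumigatus. Protection through suppressing bacteria should also be small, since the inocula already contain rifampicin. Wild-type infection plus doxycycline would confirm this, but is unlikely to change the reading.

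Repression might also weaken between doses. Tet-OFF systems generally respond at low µg/mL concentrations or below, and dosing starts before germination, so leakiness is more likely to allow some late deaths than to erase protection.

The doxycycline-treated Tet-OFF larvae should therefore survive longer and in greater numbers. The untreated Tet-OFF curve should fall with the wild-type curve, while the treated curve should lie clearly above it, towards the mock-infected controls, without necessarily reaching them.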